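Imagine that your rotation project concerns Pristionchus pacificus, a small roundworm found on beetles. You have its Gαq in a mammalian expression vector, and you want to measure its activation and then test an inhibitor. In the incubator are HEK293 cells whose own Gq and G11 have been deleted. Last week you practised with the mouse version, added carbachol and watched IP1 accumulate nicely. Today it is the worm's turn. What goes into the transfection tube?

Three things go in: your Gαq, its folding chaperone RIC-8A, and more M3 receptor. You might expect the worm protein by itself to give a smaller version of the mouse curve, but it can give no curve at all. And here the habit of changing one thing at a time lets you down. Think of a door with two locks. Try each key separately and you conclude that both are useless. We suspect the locks are folding and receptor coupling, although nobody has proved it.

So, for a 10 cm dish of 2.8 million cells, mix 3 µg of Gαq plasmid, 2 µg of RIC-8A, 0.6 µg of M3 and 2.4 µg of empty vector with 24 µg of polyethylenimine.

Should you take this on trust? No. The evidence for needing both is slim, and not every lab finds the same thing. Check by running three more versions beside it: chaperone only, receptor only, and no helper. Repeat each of the four with Gαq left out. Keep your mouse sample too, but remember that it vouches only for the assay.

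Wait 48 hours. Dispense 50,000 cells per well into a 384-well plate, and give them a carbachol series reaching 100 µM, in LiCl buffer, for 40 minutes at 37 °C. Your response is the IP1 concentration with agonist minus the concentration without it. Believe it when it grows with dose and stands above its own no-Gαq control in three independent transfections. If even the full mixture is flat, ask whether the protein is made and where it sits in the cell before you declare it dead.

Now you can bring in the inhibitor. Read the agonist dose off your own curve, because the highest is not always the best. Then confirm the inhibition by calcium mobilization, and quote two potencies, one per assay, since they need not agree.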